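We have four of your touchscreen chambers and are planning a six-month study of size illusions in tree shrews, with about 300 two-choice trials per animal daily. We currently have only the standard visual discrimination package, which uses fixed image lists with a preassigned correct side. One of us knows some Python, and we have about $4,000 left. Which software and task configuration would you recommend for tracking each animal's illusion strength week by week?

I'd use a custom Python task, for example in the free PsychoPy, so reward can follow each animal's estimated illusion. Preassigning a correct side would train the bias you're measuring, and over months even paying ambiguous trials regardless of choice can shrink it if errors on scored trials fall mostly one way. Before spending anything, have us confirm whether your chambers allow external screen and feeder control. Reserve the money for interfacing and programming help.

Train "choose the larger" to 85% correct, including neutral surrounds. Then interleave 240 ordinary trials and 60 illusion trials daily. After each trial, refit a shared side bias plus a perceptual shift per arrangement (zero for neutral), with priors from previous days, and score choices against the shift alone. This is unproven in shrews, so test it on simulated learners first. Seven size differences in two mirrored arrangements give about 20 repeats each over five days. Weekly illusion strength is half the separation between the two fitted midpoints.

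If external control isn't possible, list each illusion image twice with opposite correct sides and disable correction trials. That pays 50% whichever they choose, so watch for fading motivation and treat any decline in the illusion as possibly learned.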